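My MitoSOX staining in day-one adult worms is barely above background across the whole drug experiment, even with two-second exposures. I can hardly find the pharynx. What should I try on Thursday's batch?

My best bet is that too little dye is getting in, because the cuticle excludes it and uptake depends on feeding. For Thursday:

1. Dissolve a fresh vial in dry DMSO and compare 10 and 20 µM, rocking worms in the dark for two hours with heat-killed OP50 to keep them pumping. As a fallback, put L4s on food containing 10 µM dye on Wednesday.
2. Wash, clear the gut on plain seeded plates for an hour, and image live in levamisole.
3. Find the terminal bulb in brightfield at 40x, then use 2x2 binning, excitation near 510 nm and emission near 580 nm. Texas Red filters excite it poorly.

Include worms given 25 mM paraquat for an hour. If only these glow, your baseline is simply low. If everything stays dark, even the gut before clearing, suspect the dye or filters.

If only drug-treated worms stay dark, check for quenching, which the sulfide donor GYY4137 may cause when sharing plates with MitoSOX. Compare worm-free dye plates with and without drug. If it dims them, wash treated worms and stain without drug.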